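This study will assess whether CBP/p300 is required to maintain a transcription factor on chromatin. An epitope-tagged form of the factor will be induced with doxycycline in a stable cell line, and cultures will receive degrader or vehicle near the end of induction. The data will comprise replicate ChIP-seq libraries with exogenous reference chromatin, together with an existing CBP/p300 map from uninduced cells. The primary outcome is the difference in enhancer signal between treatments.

The primary comparison will include only samples with matched nuclear levels of the tagged factor. Short CBP/p300 depletion can elevate transgene expression, allowing a larger protein pool to compensate for reduced binding, and normalisation to reference chromatin does not remove this bias. Because the elevation is not established across cell lines, a pilot will measure it by quantitative immunoblot under the final treatment schedule.

If abundance already agrees, one doxycycline concentration will be used. Otherwise, the degrader arm will be titrated to the vehicle arm's protein level, preferably close to physiological expression. Abundance and depletion will be verified in every ChIP batch. Mismatched batches will be repeated and will not be rescaled, as occupancy may be nonlinear in concentration.

Signal will be compared separately at sites with high and low CBP/p300 before induction, and findings will be cross-checked with a catalytic inhibitor under the same abundance requirement. Reduced signal at matched protein will support dependence. Preserved signal will indicate that the coactivators are largely unnecessary for maintenance during the treatment window.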